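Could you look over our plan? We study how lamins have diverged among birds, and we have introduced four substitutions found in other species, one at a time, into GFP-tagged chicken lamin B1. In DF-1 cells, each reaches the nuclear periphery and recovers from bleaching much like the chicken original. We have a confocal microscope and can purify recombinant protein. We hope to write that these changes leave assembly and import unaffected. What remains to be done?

Your priority is to repeat the comparison without the farnesyl anchor. It can tether a poorly assembling lamin at the periphery and limit its mobility, making both of your readouts look normal.

1. **Build matched sets.** Keep your five constructs, and copy each with the C-terminal CaaX cysteine changed to serine. Include free GFP as a mobility reference.

2. **Compare within each set.** Use DF-1 cells at similar expression throughout. Losing the anchor weakens rim targeting by itself, so unanchored variants must be judged against unanchored wild type.

3. **Score location twice.** Nuclear accumulation takes time, so examine about 200 cells per construct at both 24 and 48 hours. Call a cell nuclear or cytoplasmic if that compartment holds at least 75% of its signal. Call the rest mixed.

4. **Bleach each compartment separately.** Measure rim, nucleoplasm and cytoplasm, comparing like with like. Calculate the mobile fraction as (plateau − postbleach)/(prebleach − postbleach). For a circular spot of radius w and recovery half-time t, estimate the diffusion coefficient as w²/(4t).

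5. **Test assembly outside cells.** Incubate purified protein at 0.1 mg/ml in physiological buffer for one hour, then spin at 12,000 g for 20 minutes. Compare the soluble fraction with those of wild type and a known nonpolymerizing mutant. A pellet could contain either filaments or aggregates.

6. **Interpret the sets together.** A defect seen only without farnesylation suggests that the anchor compensates for it. Cytoplasmic buildup could mean impaired import or impaired retention, and the cells' own lamins may mask defects in either set.

The evidence for masking rests on one fly mutant, with sparse bleaching data and comparisons partly across cell types. Your matched sets will check whether it applies to these variants. Until then, report that you detected no difference in the farnesylated proteins and that anchoring could conceal a defect.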